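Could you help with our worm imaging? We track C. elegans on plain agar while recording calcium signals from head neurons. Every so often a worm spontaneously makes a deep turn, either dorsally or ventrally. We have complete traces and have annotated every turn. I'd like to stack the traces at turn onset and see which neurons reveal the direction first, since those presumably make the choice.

That ranking could simply put the slowest neurons first. Tracing backward from turns, a signal stays distinguishable on the scale of its relaxation time, even when it forecasts nothing.

Sample past-only windows evenly throughout crawling. Mark each dorsal, ventral or no turn within several horizons, without rebalancing. Rank neurons by how much they improve held-out log loss for direction.

Compare every stacked curve with a simulation that has that neuron's dynamics and randomly gated turns, which label permutation cannot mimic. Support here is theoretical, so first check the pipeline on synthetic traces.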